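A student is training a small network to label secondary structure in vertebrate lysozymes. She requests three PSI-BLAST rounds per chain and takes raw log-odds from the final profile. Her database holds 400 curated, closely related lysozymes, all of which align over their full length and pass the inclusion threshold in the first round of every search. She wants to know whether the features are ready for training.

**When can a final profile be a poor input?**

It can be when later rounds add distant relatives with different local structure. Stacking rounds 1 and 2 may then predict better, although labs disagree and you should verify that on validation chains.

**Can that happen here?**

No. Round 1 already includes the entire database, so there are no distant relatives left to recruit.

**What should she do?**

She should train on the final profiles as planned. Stacking would essentially repeat the same columns.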